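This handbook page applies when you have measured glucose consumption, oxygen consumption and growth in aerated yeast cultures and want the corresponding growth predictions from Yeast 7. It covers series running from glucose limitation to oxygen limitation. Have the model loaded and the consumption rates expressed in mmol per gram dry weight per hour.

1. Fix r_1714 (glucose) and r_1992 (oxygen) at the measured rates, with negative signs, because glucose alone misses fermentation.
2. Always bound r_1117 at (0, 0) as well. Otherwise, a loop through this unsupported mitochondrial aspartate transporter inflates growth at high glucose-to-oxygen ratios.
3. Maximize growth with and without the block to confirm that sound predictions barely change.
4. If high-ratio overprediction lingers, minimize total absolute flux at optimal growth to expose loops, then block their unsupported reactions individually.
5. Adjust ATP maintenance last, because it cannot remove a faulty reaction.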